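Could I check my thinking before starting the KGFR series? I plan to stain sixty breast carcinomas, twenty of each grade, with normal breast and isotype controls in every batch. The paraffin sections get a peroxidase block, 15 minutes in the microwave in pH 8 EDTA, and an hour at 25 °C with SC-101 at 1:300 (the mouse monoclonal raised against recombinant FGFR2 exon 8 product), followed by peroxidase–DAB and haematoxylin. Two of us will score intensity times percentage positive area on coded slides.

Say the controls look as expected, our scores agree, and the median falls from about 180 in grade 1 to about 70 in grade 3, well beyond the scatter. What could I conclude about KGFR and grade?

The useful question is whether any step could weaken staining selectively in grade 3 tumours, since a uniform effect would leave your trend intact.

I would look first at the hot EDTA. Besides exposing your epitope, it can unmask endogenous biotin, which matters if your detection uses avidin, and it can loosen sections. However, biotin staining would also appear in isotype controls given the same retrieval, and lifted tissue is visible and can be excluded. With clean controls, neither explains a gap of 110 points.

The peroxide block can oxidise sensitive epitopes, and retrieval can recover them unevenly after variable fixation. Every section gets the same peroxide, though, and your normal breast shows that the epitope survives it. Fixation could be poorer in large, high-grade tumours, but it would have to remove more than half the score across much of that group. Damage on that scale would usually show as poor morphology and staining that fades from edge to centre, so I think it is an unlikely explanation.

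Finally, haematoxylin makes the large, crowded nuclei of grade 3 tumours prominent, which can make pale DAB look weaker and leaves less cytoplasm to score. With a light counterstain and scoring confined to viable invasive epithelium, that might shift borderline calls. Going from 180 to 70 is roughly a whole intensity category across the entire tumour, which is much more than I would expect from this effect.

You could conclude that KGFR immunoreactivity, as detected by SC-101, is substantially lower in grade 3 than in grade 1 carcinomas, consistent with reduced receptor expression in poorly differentiated tumours. If grade 2 falls between them, you can describe a progressive decline. The score is semiquantitative, so it does not mean 60% less protein, and the association does not show that receptor loss drives progression or is independent of tumour subtype. I would go ahead as planned.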